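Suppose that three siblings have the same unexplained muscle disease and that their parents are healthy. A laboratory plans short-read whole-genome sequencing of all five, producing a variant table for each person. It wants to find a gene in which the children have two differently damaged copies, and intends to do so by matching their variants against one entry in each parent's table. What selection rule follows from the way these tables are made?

A variant table is the end of a chain in which DNA fragments are sampled, read, aligned and judged by a caller. An allele is listed only if it survives every stage. A carried allele can therefore go unlisted, and an adjacent stretch of identical bases may contribute to such a miss.

Let the causal variants be A, from the father, and B, from the mother. Inheritance says that the father carries A. The planned rule demands something further, that his table lists A. Each person's reads are a separate sample, so A can be called in all three children and missed in him. The rule then finds no paternal variant and rejects the true gene, with nothing to signal the error.

A rule that uses only the children's tables is untouched by a parental miss, whatever its source. This determines the order of work.

1. Keep heterozygous variants present in all three children with allele frequencies below 0.01, including those in splice regions.
2. Group them by gene, and retain every gene with at least two, whether or not it has been linked to disease.
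3. Now consult the parents' tables to assign origin. Preserve pairs containing a variant listed for neither parent, since this is exactly the pattern that a missed allele leaves.
4. Before discarding such a pair, it is reasonable to go back along the chain to both parents' aligned reads, which can show an allele that never reached the table.
5. Use Sanger sequencing to confirm that each parent contributed one variant, and test any suspected splicing effect in RNA.

To learn whether this genome pipeline makes such omissions, inspect parental reads at well-supported rare variants shared by the children but absent from both parental tables. One clear carrier is enough to rule out parental calls as a hard filter. Even if none turns up, the laboratory should run the five steps for this family.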